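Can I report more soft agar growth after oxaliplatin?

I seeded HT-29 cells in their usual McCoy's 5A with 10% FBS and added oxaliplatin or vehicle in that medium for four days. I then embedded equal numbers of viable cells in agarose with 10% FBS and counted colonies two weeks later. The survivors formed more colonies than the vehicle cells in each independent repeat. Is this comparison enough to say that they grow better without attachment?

Your cells were in their usual 10% FBS from seeding to harvest, so the vehicle arm already shows what the line normally does. Yes, the comparison is enough.

An additional control is needed when treatment takes place in reduced serum. In at least one line, several days of that can suppress later colony formation even though the agar contains full serum. Survivors may then look improved merely because their comparator has been held back, and you need untreated cells from full serum to tell. Your experiment had no such period, and an added full-serum control would duplicate the one you have.

Go ahead with the ordinary analysis. Divide colonies by viable cells plated, using one size cutoff throughout, and average the replicate wells. Subtract vehicle efficiency from oxaliplatin efficiency within each repeat, then report the mean difference with its confidence interval. If that interval supports an increase, say that the surviving population has greater anchorage-independent colony-forming efficiency, and give the culture medium in your methods.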